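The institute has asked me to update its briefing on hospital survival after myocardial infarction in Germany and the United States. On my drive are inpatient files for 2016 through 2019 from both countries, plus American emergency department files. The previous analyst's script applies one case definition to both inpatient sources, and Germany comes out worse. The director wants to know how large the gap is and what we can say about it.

The script assumes that becoming an inpatient means the same thing in both places. Yet Germany normally bills a death just after arrival as a stay, while America may bill an outpatient visit. Losing under one case in a hundred can mean losing about one death in ten. Fixing that is my priority.

I will first confirm the billing rules for these years and tabulate deaths by length of stay. With complete recording, I would expect roughly a quarter or more on day zero. A low American share would suggest missing deaths. Shortening follow-up would probably magnify the problem.

Next I will calculate conventional mortality, D/N, with N inpatient cases and D hospital deaths within 30 days.

Then comes the repair. From the emergency files I will count E, deaths without admission with infarction listed first, and use (D + E)/(N + E) for America. I will not add onward transfers, who should appear at the receiving hospital, or people sent home, whose infarction was probably ruled out. Germany needs no addition.

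Separately, I will run the correction that needs only inpatient files. In both countries I will remove all N0 same-day stays, whatever their outcome, and their D0 deaths, giving (D − D0)/(N − N0). Same-day means identical admission and discharge dates, so I must check that zero days has not been recoded as one.

Every version gets the same age and sex standardization, with transfers retained. Excluding transfers will be a separate analysis. I will check whether the corrections agree and whether day-zero shares converge once E is added, then repeat everything within ST-elevation infarction because case mix differs.

The director will get conventional and aligned ratios together. I will explain that exclusion understates mortality, loses deaths relevant to early care and misses short overnight stays. Any remaining gap could reflect severity, coding, length of stay or prehospital deaths, so I cannot call it a quality difference.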